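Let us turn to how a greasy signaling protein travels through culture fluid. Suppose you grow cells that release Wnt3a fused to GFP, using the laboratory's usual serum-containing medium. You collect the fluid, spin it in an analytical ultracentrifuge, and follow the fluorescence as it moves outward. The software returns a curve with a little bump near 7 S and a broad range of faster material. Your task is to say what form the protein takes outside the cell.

A quick reading says that Wnt3a hardly uses its carrier, afamin, and that may blame the protein for something a water bath did. Many laboratories inactivate serum at 56 °C. This apparently damages afamin, so the 7 S complex dwindles and large assemblies dominate.

So first ask how the serum was treated. If it was heated, grow the cells again with three versions of one lot: unheated, heated, and heated with purified afamin added before culture. Spin the harvests unconcentrated and without detergent, and divide the area of each region by the total. If heating is responsible, the 7 S share will fall in the second culture and recover in the third.

Will the big species vanish with good serum? No, they still carry roughly half the fluorescence. Nor should you call them junk, because they seem to signal, and binding partners such as the Frizzled8 cysteine-rich domain can pull them apart. We know this chiefly for tagged mouse Wnt3a from L cells, so repeat the three cultures for any other system.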